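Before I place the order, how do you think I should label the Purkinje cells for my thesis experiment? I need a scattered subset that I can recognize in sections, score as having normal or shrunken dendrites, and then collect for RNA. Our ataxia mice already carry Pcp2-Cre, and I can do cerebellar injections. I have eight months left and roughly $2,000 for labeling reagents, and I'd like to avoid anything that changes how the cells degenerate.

I'd order a ready-made Cre-dependent AAV expressing eNpHR3.0-YFP or ChR2-YFP, inject it dilute, and collect scored cells by laser microdissection. Soluble and even farnesylated GFP vanish from the air-dried, unfixed sections used for RNA, apparently by leakage, whereas YFP fused to a multipass membrane protein still outlines dendrites. Avoid 2A or IRES versions, which leave YFP soluble. One stock aliquot should leave money for a pilot.

Use AAV1 or AAV9 with a FLEX/DIO cassette. Try roughly 10^9, 10^10 and 10^11 vg/mL, injecting 0.5 µL per site, and wait three weeks. Choose the lowest dose giving separate, readable arbors. These opsins are working pumps or channels and could affect degeneration or transcripts, so compare calbindin staining and key transcripts with uninjected ataxic littermates and sample away from the needle track.

Cut fresh-frozen sagittal sections at 10 to 12 µm and air-dry for five minutes. Dehydrate in 75%, 95% and 100% ethanol for 30 seconds each, then xylene for one minute. Photograph each cell, then capture its soma promptly, pooling 100 to 300 per category per mouse. Score only arbors lying in the section plane, since a truncated tree looks shrunken. Retention in dentate gyrus on glass may not carry over to Purkinje cells or membrane slides, so rehearse this unfixed, through to RNA quality, in the pilot.

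If the morphology isn't good enough or the opsin alters degeneration, use PFA-perfused tissue and a fixed-tissue RNA kit, accepting more fragmented RNA. Ordinary FLEX-EGFP works well for that route. I'd skip reporter crosses, which cost months and label nearly every Purkinje cell.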